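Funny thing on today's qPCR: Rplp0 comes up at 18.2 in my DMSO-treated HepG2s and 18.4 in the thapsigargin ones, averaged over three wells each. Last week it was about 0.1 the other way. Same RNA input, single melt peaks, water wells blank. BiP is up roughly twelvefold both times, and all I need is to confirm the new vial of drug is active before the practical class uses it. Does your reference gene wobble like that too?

That much wobble is normal for any reference gene. A shift of 0.1 to 0.2 cycles is within ordinary pipetting and reverse transcription variation, and the change of direction fits noise.

At most it alters your fold change by about 15%, which is trivial beside twelvefold BiP induction seen twice. The vial is active, so go ahead with the class at the same dose and treatment time. Freeze single-use aliquots at −20 °C, protected from light, so the students aren't repeatedly thawing your stock.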